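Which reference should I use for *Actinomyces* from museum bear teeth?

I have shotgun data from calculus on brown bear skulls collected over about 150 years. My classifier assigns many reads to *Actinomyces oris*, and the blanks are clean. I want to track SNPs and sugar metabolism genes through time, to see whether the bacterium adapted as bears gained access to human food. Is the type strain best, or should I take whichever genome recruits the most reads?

Assemble your own genomes and sort them into species by average nucleotide identity (ANI) before selecting any reference. Bears may carry undescribed species that your classifier labels with the closest familiar name. Even the genome recruiting the most reads may be collecting several of them, and changes in their proportions would resemble adaptation.

Human calculus shows the danger. Ancient samples often carry *Candidatus* Tannerella abscondita, a species without prtH or forsylisin whose reads land on *T. forsythia*. Treat the two as one, and the bacterium appears to acquire virulence over time. Nobody knows how widespread this confusion is in other genera, but the following will test yours.

1. Assemble and bin each skull's reads on their own. The minimum standard is 50% completeness with contamination under 10%, and 90% with under 5% is better.
2. Download isolate and metagenome-assembled genomes across *Actinomyces*, covering old and recent material, unnamed species, and other hosts.
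3. Run dRep on the combined set at 95% ANI.
4. Build trees from universal markers and from species-derived markers, and check that each cluster is a clade. Consider merging unresolved clusters at 93–95% ANI. Distrust low-quality singletons, and plot completeness and contamination next to the tree in case preservation is driving the groups.
5. Put one representative per cluster into a single mapping index. Flag mixed skulls, regard those without bins as provisionally assigned, and make one SNP alignment per species. Reexamine samples with surplus SNPs or matching sets of missing genes.
6. Annotate everything identically, construct a pangenome, and follow your sugar genes through time within each species. If relatives from other hosts have a gene, loss is a likelier explanation for its patchiness than recent gain.
7. Check apparent absences against the reads, because repetitive genes assemble badly. AT-rich genes may be missed by both approaches in degraded DNA, and absences should never define a species.

A trend becomes a candidate for adaptation only if it survives this separation.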